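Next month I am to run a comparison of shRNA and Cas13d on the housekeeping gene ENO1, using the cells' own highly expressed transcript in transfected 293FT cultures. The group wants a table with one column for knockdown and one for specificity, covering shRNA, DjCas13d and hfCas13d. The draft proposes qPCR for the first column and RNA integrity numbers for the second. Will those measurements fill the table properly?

The first column is fine, but the second would probably award everyone top marks. Integrity numbers mostly reflect rRNA, which DjCas13d spares even while it perturbs hundreds of genes. It does this when the target is abundant, as ENO1 is. My table would hide the large advantage that I expect hfCas13d to have.

Could I use the dimming of untargeted mCherry? I would if ENO1 were overexpressed from a plasmid. For the cell's own transcript, I have no assurance that it ranks correctly, so I should go directly to RNA-seq.

Each of the three reagents needs its own non-targeting partner, and triplicates bring me to eighteen samples. I will keep the two Cas13d plasmid amounts equal, harvest at 48 hours, verify knockdown and order about 25 million reads per library. Then I will apply one set of differential expression cutoffs to all three pairs.

Some changes will be indirect, and I won't be able to tell which. I will head the second column "Other genes changed" and rank the adequately effective reagents on that.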